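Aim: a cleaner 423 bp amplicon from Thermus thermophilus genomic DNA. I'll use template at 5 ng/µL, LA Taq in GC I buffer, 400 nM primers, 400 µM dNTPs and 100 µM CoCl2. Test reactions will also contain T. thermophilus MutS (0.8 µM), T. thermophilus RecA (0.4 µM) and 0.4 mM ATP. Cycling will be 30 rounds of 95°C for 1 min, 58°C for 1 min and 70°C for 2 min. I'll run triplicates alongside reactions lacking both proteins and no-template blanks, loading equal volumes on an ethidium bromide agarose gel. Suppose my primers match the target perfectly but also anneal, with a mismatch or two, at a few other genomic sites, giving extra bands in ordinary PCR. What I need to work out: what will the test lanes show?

MutS binds mismatched primer-template pairs and hinders their extension, while ATP-bound RecA promotes pairing of primers with their correct sites. Both come from a thermophile and suit these annealing and extension temperatures. The perfectly matched target gives MutS no mismatch to recognize.

Could the ATP turn MutS into a sliding clamp and clear it from misprimed sites? It can trigger that switch, but to abolish suppression it would have to leave those sites mostly unguarded. MutS hydrolyses ATP and resets, and at 0.8 µM it vastly outnumbers the few mismatched sites per genome, so departing molecules can be replaced. RecA also discourages mispriming independently, and even a modest penalty in the early cycles reduces the final off-target yield. ATP is therefore unlikely to undo the cleanup.

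The protein-free controls should show the target plus extra bands, and the blanks should have no genomic products. The test triplicates should show a dominant 423 bp band, with the extra bands much fainter or undetectable.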